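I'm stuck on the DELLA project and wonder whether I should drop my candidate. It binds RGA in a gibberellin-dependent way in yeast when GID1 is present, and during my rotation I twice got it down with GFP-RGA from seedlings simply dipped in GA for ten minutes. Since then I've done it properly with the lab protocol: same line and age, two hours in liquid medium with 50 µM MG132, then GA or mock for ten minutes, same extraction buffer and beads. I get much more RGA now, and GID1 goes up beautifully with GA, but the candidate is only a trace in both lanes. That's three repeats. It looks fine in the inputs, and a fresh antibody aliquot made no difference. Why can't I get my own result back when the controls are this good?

The likeliest culprit is the two-hour MG132 pretreatment, so keep your candidate and go back to the simple dip. Your controls show that GA perception and the IP work, but GID1 binds RGA directly and can do so even when later events are disturbed.

MG132 builds up ubiquitin conjugates and depletes free ubiquitin, which could tie up your candidate elsewhere or change the form of RGA available to it, all with normal inputs. The other suspect is the soak itself, because two hours in liquid can cause hypoxia and other stress responses.

Using one batch of seedlings, compare the original dip, two hours in medium with DMSO, and two hours with MG132, each with GA or mock. If only the MG132 samples fail, it's the drug. If both soaked sets fail, it's the incubation or solvent. Quantify candidate relative to recovered RGA, and don't be put off by a weaker bait band.

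If RGA becomes limiting, use more tissue or harvest at five minutes. You can also put MG132 in the extraction buffer alone to protect it after grinding.

Should the dip fail too, check your rotation notes for changes in seed batch, growth conditions and harvest time, then try crosslinking with 1% formaldehyde straight after GA to catch a transient complex.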